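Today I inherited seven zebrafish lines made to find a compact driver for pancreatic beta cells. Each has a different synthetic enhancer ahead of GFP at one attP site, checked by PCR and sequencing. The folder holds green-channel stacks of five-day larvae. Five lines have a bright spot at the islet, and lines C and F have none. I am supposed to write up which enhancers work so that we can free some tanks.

What would a larva without beta cells look like in these stacks? It would look exactly like C and F. So would one whose beta cells had changed identity. The attP site and sequencing only vouch for the DNA, and the five bright lines only vouch for their own islets. Those tanks have to stay for now.

I will stain about ten five-day larvae from each dark line for insulin and GFP in separate channels, with a bright line alongside to show normal islet size and intensity. Then I will image through the entire islet.

If insulin looks normal and GFP is absent, I can record no detectable activity at five days. GFP in insulin-positive cells makes the line active. If neither appears and the controls stained well, I must record it as inconclusive, then try a second marker and another founder. That would hint at harm without proving that cells died or that the enhancer did it.

My write-up will list the categories separately, with larval counts, and keep all seven lines in the denominator.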